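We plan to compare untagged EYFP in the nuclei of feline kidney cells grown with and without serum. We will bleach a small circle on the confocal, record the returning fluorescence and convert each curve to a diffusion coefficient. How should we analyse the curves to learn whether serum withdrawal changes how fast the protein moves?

Do not rely on the one-component, instant-bleach formula. In these cells, it can give diffusion coefficients (D) about 1.5-fold apart for curves that a simulation reproduces with the same fast D and a slow pool of a few percent in one condition. The curves really differ, but one D cannot say whether most molecules changed speed. Whether the pool exists is disputed, and labs get different results even in the same line, so check both fed and starved cells.

1. Record the bleach geometry, bleach duration, delay before imaging and nuclear outlines for each condition.
2. Simulate diffusion within those outlines, including movement during the bleach, which the formula ignores. Spend most of your effort here. Realistic timing and outlines, together with an optional slow pool, raise the estimate roughly two- to threefold. How much of that comes from the pool is unknown.
3. Fit the simulation with one component. Inspect the residuals, meaning data minus fit, at early and late times across independent experiments.
4. Measure and fit purified EYFP in viscous solution in the same way. If it misfits, repair the imaging or model before going further.
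5. If the nuclei fit well, keep one D. A pool could have escaped detection, but a second component would be poorly constrained.
6. If a mismatch recurs only in nuclei, try two components, starting at 96% with D = 50 µm²/s and 4% with D = 1 µm²/s. Keep the second only if the mismatch disappears.
7. Treat those parameters as a description of the curves, one that has not been tested against other summaries. Chromatin hindering every molecule could give a similar fit, so success proves neither a pool nor unchanged movement of the majority.
8. Where two components are justified, report the effect of serum withdrawal on fast D and on slow fraction separately.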